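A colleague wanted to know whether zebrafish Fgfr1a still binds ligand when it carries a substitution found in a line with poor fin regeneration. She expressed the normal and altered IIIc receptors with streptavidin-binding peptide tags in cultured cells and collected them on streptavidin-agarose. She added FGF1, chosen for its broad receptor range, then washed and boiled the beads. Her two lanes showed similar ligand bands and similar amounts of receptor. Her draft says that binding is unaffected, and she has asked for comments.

**Review**

These two lanes cannot support that sentence, because neither shows what the beads retain without receptor. Recombinant FGF1 can stick strongly to streptavidin-agarose. Ligand boiled off the resin runs with ligand boiled off the receptor, so even a severe defect could produce nearly matching bands.

The most useful change is to switch to FGF2 and include a ligand-plus-empty-beads lane. FGF2's greater positive charge might suggest more sticking, but charge is a poor predictor here. Support for this choice is narrow, so verify it with the fish receptor and your resin.

For each sample, lyse roughly two million cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.1% Nonidet P-40 and protease inhibitors. After brief sonication and clearing, incubate with equilibrated beads for an hour at 4°C. Rinse in lysis buffer followed by PBS. Give these beads, and a matching volume of empty ones, 5 µg FGF2 each for another hour at 4°C. Heparin is unnecessary. Wash both in lysis buffer with 0.3% Nonidet P-40 and then in PBS, elute in Laemmli buffer, and probe for ligand and receptor with antibodies that recognize your constructs.

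Proceed only when normal Fgfr1a recovers far more FGF2 than the empty beads do, using that contrast to settle bead volume and wash count. Subtracting a dominant background will not rescue the measurement. For each receptor, subtract the empty-bead ligand signal from its ligand signal and divide the remainder by its receptor signal.

If the two still match, repeat at lower doses, since 5 µg in 500 µL is about 600 nM and may saturate both. Even then, limit the conclusion to binding in lysate. Whether the altered receptor reaches the surface of fin cells is a separate question.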